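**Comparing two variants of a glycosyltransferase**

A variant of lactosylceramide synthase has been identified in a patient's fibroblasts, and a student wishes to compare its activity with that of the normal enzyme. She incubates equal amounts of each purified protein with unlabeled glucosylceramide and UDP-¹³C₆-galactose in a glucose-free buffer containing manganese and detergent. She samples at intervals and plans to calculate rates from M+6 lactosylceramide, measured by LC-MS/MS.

The enzyme is purified and receives both substrates ready-made. Living fibroblasts fed labeled galactose are best kept in 25 mM glucose, because restriction reportedly lowers labeling, and their epimerase makes M+12 the main labeled form of lactosylceramide. This tube has no metabolism to sustain and no way to label the acceptor's glucose. The student's plan is therefore correct. She should keep the buffer, monitor the singly charged product at unlabeled m/z + 6.02, quantify it against an internal standard, and compare the initial linear slopes per microgram of enzyme.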